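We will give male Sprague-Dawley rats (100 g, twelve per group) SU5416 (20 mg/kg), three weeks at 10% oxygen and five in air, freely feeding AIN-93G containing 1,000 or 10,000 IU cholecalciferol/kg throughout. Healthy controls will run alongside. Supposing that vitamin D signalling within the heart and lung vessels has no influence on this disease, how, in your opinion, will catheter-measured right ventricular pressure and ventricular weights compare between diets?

The obvious expectation is that the two diets will give much the same result. SU5416 with hypoxia produces severe pulmonary hypertension that persists after the return to air. Both diets supply enough vitamin D, and if signalling in the heart and lung vessels is irrelevant, the extra has no direct route to alter the disease.

An indirect route could undo this. If eight weeks at the higher dose caused hypercalcaemia or hyperphosphataemia, then kidney injury, vascular calcification and weight loss could shift both pressures and weight ratios. That would require a toxic intake, however. A rat eating roughly 15–20 g daily would receive 150–200 IU, or about 500–1,500 IU per kilogram of body weight as it grows. Overt toxicity in rats generally takes daily doses at least an order of magnitude higher. Circulating 25-hydroxyvitamin D will rise, but its conversion to the active hormone is under feedback control, so calcium and phosphate should stay essentially normal. Reduced feeding during hypoxia affects both groups and lowers the dose further.

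The obvious expectation holds. Right ventricular systolic pressure should be similarly raised on both diets, at roughly 60–100 mmHg against about 25 in healthy controls. Right ventricular weight relative to left ventricle plus septum should roughly double in both, from about 0.25 to 0.5–0.6. Left ventricular weights should also be comparable, with differences between diets reflecting ordinary variation among animals.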